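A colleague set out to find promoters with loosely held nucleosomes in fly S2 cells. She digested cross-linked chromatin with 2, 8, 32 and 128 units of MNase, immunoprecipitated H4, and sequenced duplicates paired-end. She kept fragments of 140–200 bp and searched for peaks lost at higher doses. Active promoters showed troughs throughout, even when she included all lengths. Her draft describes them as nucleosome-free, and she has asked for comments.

The troughs do not yet support that conclusion. Even 2 units can cut a fragile nucleosome internally, so the first analysis discarded its fragments. The second restored them, but as a small minority beneath the intact nucleosomes. Both plots would look this way whether the promoters were empty or occupied.

The essential revision is to profile the 2-unit fragments under 140 bp, normalized to their own total. I suggest the following order of work.

Recover any short pairs the software dropped, and confirm that 140 bp lies just below the mononucleosome peak. Merge agreeing duplicates, keeping doses apart. Express the short and 140–200 bp classes separately as counts per million (CPM) within each dose. Calculate depth as fragments × 170 / mappable genome size, aiming above 240 overall and 1.3 for the 2-unit short class. Calls fall off steeply around the latter value.

Call candidates on the 2-unit short track, dropping any with fewer than five fragments. Call ordinary nucleosomes from the longer class across all doses. To exclude their breakdown products, retain only candidates that miss them entirely or have a short-to-long CPM ratio of at least four at 2 units.

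Then test for loss with digestion. Fit log2(short CPM + pseudocount) against log2(units), with the median of sample medians as pseudocount. Subtract a LOESS fit of slope against GC content, using span 0.1. Plot the corrected scores against rank, rescale both axes to a range of one, and accept the negative tail until the smoothed gradient first drops below one. Flag promoters with an accepted position within 200 bp upstream of the start site.

The revised figure should show whether a short-fragment peak fills the trough at 2 units and gives way to the ordinary array at 128. Describe any such peaks as unstable histone-containing particles, since these averages establish neither their structure nor their absolute occupancy.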